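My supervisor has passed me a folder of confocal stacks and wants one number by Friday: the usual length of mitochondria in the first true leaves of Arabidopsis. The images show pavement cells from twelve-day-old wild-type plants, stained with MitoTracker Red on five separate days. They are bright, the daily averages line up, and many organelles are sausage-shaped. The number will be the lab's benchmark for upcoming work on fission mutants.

I was ready to pool the five days, but that would mistake repeatability for accuracy. Each day involved the same dye, and it can leave Arabidopsis mitochondria looking larger and longer than they do with fluorescent protein labels. Those sausages may be partly our own doing.

Friday's number will therefore be labeled "stained length, possibly above native length". For the real benchmark, I need to sow a stable matrix reporter line and image it unstained, in pavement cells of the same age and light exposure. I should verify the result with an outer membrane reporter and start crosses to the mutants.

Could I just correct the old values? No, the evidence is too slight to supply a factor. I can test our recipe, though, by putting reporter siblings through it with and without dye. I will apply one segmentation to the reporter images, take a median per plant, and use the group means in 100 × (stained / mock − 1), with a plant-level confidence interval.

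I will keep the dye for quick looks at drastic mutant or treatment effects, always beside identically stained controls.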